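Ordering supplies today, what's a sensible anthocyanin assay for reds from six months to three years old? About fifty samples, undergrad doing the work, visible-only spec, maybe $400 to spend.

I'd use the modified Somers assay, skipping its 280 nm phenolics reading, and pilot the pH differential method alongside it. Somers is cheap and estimates both anthocyanins and bisulfite-resistant pigment, which matters because much of the color in your older wines will be polymeric.

Order 1 M HCl, tartaric acid, ethanol, sodium metabisulfite, potassium chloride, sodium acetate, about 600 semi-micro plastic cuvettes, tubes and tips. That should fit within $400 if you have pipettes, a pH meter and a centrifuge. No standard is needed.

1. Spin the wines clear, and make a buffer of 5 g/L tartaric acid in 12% ethanol, adjusted to pH 3.4 with NaOH.
2. Dilute wine 1 in 50 in 1 M HCl, leave it for three hours in the dark, and read at 520 nm for total pigment.
3. Dilute wine 1 in 10 in buffer containing 0.375% fresh sodium metabisulfite, wait an hour, and read at 520 nm for resistant pigment. Handle the sulfite in a hood, away from the acid.
4. Dilute wine 1 in 10 in plain buffer and read at 420 and 520 nm for color and hue. Adding 0.1% acetaldehyde and waiting an hour removes SO2 bleaching, which is worthwhile if sulfite levels vary.
5. Multiply each absorbance by its dilution factor. With a 1 cm path, anthocyanins in mg/L are approximately 20 × (acid reading minus 5/3 × sulfite reading).

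Run duplicates in batches of ten to twelve wines with the ages mixed, and include a fresh pour of the same boxed red each time. Have the student practice on that until duplicate readings agree within 5%.

The estimate gets rough once about half the pigment is polymeric, which can happen within a year, so report resistant pigment alongside it. The subtraction then leaves a small remainder, magnifying modest changes in either reading. The pH differential method (AOAC 2005.02), using pH 1.0 potassium chloride and pH 4.5 sodium acetate buffers at 520 and 700 nm, gives a widely recognized monomeric figure. It may be steadier, though polymers interfere somewhat there too. Run both in triplicate on a few older wines first, then use the more repeatable one for anthocyanins throughout. Individual anthocyanins require HPLC, which your budget would cover for only a few samples.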